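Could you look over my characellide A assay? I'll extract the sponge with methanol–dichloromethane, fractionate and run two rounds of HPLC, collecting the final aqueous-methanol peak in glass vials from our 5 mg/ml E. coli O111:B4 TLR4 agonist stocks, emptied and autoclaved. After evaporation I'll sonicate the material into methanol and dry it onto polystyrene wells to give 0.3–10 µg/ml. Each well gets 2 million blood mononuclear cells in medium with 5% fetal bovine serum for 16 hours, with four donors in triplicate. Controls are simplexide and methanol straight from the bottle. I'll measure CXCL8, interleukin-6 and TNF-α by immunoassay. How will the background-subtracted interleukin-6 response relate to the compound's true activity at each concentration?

Subtracting a solvent control assumes that sample and control differ only by the compound. Here the sample also passes through vials that held concentrated E. coli O111:B4 TLR4 agonist, which is lipopolysaccharide. Autoclaving makes glass reusable after contact with living microbes because their proteins denature and they die. Lipopolysaccharide does not share that vulnerability: it is heat-stable, clings to glass and retains substantial activity after an ordinary cycle.

The amounts matter. A residual film of roughly 1–10 µl at 5 mg/ml contains 5–50 µg. Aqueous methanol, evaporation and sonication can carry some into the preparation, and collection occurs after the last purification step. If only 1% survived and transferred into, for example, 100 µg of compound, a well at 10 µg/ml would receive roughly 5–50 ng/ml, and one at 0.3 µg/ml roughly 0.15–1.5 ng/ml. Monocytes respond at tens of picograms per millilitre and approach maximal output around a few nanograms per millilitre, helped by the lipopolysaccharide-binding protein and soluble CD14 in serum.

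Neither control reveals this. Bottle methanol never touches the vials, and simplexide only shows that the cells respond. The contaminant is diluted along with the compound, so it can produce a convincing dose response in all four donors, including for CXCL8 and TNF-α.

The background-subtracted interleukin-6 response will therefore probably overstate the true activity greatly at every concentration, and may be near maximal throughout even if characellide A is inactive. No subtraction can recover the true curve. Fresh material should be collected in new glass depyrogenated by dry heat, such as 250 °C for at least 30 minutes, alongside a blank HPLC fraction processed identically. An endotoxin assay with spike recovery, supported by polymyxin B or TLR4 blockade, should precede any attribution of activity to the compound.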